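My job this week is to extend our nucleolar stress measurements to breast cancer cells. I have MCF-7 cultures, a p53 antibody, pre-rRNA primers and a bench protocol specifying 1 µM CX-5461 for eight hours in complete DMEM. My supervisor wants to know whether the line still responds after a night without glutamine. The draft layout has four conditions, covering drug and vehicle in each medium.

If I run that layout and p53 stays flat, what will I have learned? Very little, because the concentration was chosen for fed cells. After glutamine withdrawal it can leave pre-rRNA at vehicle levels, giving p53 nothing to respond to. Nor could I assume a shortage of uL5 and uL18, whose synthesis continues.

I'll therefore expand to vehicle, 1, 3 and 10 µM, following 16 hours with either 4 mM glutamine or none. Should cells run short, 10 µM is the deprived treatment I'll keep, since it can revive both responses. That has only narrow support from colorectal lines, so MCF-7 needs its own curve.

Every condition gets a p53 blot and RT-qPCR for the 5′ external transcribed spacer, referenced to vehicle from the same medium. I want the least drug that shifts both. If both sit still, I'll question the dosing. If only the RNA declines, I'll examine later steps, using an MDM2 inhibitor as my positive control.

Any high-dose p53 signal also needs γH2AX and uL5/uL18 knockdown checks, because topoisomerase II effects could produce it.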